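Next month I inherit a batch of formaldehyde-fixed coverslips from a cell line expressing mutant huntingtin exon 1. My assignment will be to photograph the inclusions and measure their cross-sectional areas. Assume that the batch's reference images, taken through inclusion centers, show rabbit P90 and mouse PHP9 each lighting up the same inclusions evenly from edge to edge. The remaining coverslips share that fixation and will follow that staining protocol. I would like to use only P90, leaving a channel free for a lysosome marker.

The detail that matters is that both antibodies fill the same inclusions in central sections from this very batch. That is the comparison I would otherwise have needed to make.

The trouble I know about occurs in fixed HEK293T cells overexpressing mutant huntingtin exon 1, where P90 leaves a dark center in inclusions that PHP9 stains right through. Faced with that pattern, I could mistake a full inclusion for a shell, and an intensity threshold would leave its middle out of the measured area. I would need both stains before interpreting it.

Here there is no dark center and no disagreement. Whatever produces the rings elsewhere, it is not producing them in this material under this protocol, so either antibody is enough for imaging these inclusions.

I will follow the existing protocol, find the widest confocal section of each inclusion and outline it with one consistent threshold rule. Areas will come from the calibrated pixel size. P90 will be my huntingtin stain, and the spare channel goes to the lysosome marker.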